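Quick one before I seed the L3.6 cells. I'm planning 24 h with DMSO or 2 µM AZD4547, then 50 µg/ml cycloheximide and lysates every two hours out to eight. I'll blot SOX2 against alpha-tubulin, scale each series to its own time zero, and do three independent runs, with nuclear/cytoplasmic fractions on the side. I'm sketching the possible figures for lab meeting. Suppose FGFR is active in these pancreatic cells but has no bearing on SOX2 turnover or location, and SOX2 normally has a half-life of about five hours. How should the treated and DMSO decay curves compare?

If FGFR has no bearing on SOX2 turnover, blocking it leaves the degradation rate unchanged. Even if the pretreatment changes how much SOX2 is made, scaling each series to its own time zero removes that difference.

At 2 µM, AZD4547 is well above what FGFR1–3 inhibition needs and can touch other kinases, such as VEGFR2. To separate the curves, though, one of those would have to be substantially inhibited in L3.6 cells and also control SOX2 degradation or transport. Nothing in your scenario points to that, so I wouldn't draw it into the prediction.

With a five-hour half-life, both series should start at 100% and fall to roughly 76% at two hours, 57% at four, 44% at six and 33% at eight. Tubulin should remain essentially steady over that period, and the nuclear/cytoplasmic split should be similar in both conditions. Sketch two curves that overlap within experimental scatter and cross 50% at about five hours, or a single shared straight line on a semilog plot.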